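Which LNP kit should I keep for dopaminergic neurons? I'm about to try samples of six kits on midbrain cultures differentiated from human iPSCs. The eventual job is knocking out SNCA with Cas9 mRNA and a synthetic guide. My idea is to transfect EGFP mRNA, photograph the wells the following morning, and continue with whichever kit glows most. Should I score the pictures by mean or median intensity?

Neither score should pick the kit. In this sort of neuron, a formulation that glows several times more strongly can be less than half as good at editing. Use the photographs to see that RNA gets in and whether the cells look sick, then take the faint kits forward too.

Package Cas9 mRNA and the same chemically modified SNCA guide in each kit, 1:1 by mass. Dose triplicate wells with 125 ng total RNA per 20,000 cells in 100 µL. After two weeks, note survival and sequence the locus in all wells. Resist harvesting on day four, because indels won't have finished accumulating.

Your brightest kit may still win. How often the order flips is unknown, and being dim is no recommendation in itself. You just can't tell from the pictures which case you are in.

Keep the kit that edits SNCA best without unacceptable cell loss, and repeat that result with a fresh preparation and a new differentiation before stocking up.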